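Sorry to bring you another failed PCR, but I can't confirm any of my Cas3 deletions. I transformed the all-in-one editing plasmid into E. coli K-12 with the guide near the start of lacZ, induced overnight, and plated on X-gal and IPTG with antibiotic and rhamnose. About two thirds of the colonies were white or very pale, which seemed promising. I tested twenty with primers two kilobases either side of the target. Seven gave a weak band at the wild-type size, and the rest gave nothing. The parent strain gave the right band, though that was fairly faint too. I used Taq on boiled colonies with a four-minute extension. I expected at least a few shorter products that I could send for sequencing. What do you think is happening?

Your deletions have probably removed one or both primer sites, since Cas3 often takes out tens of kilobases. The weak wild-type bands could come from unedited cells in mixed colonies, but your faint control means some blanks may simply be failed PCRs.

- Restreak the whites on X-gal/IPTG and make clean genomic DNA, including the parent.
- Amplify about 500 bp at the target, alongside a distant control locus. Losing only the target band supports a deletion.
- Tile similar amplicons at 5, 10, 25, 50 and 100 kb on both sides. Pair the nearest surviving inward-facing primers, use a long-range polymerase and sequence the junction.

If junctions won't amplify, sequence a few whole genomes, which is often cheaper than further mapping.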